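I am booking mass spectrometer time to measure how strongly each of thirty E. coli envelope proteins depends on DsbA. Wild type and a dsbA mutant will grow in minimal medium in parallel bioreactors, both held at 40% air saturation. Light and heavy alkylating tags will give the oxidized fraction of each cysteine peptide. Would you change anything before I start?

Add oxygen-limited cultures. Even at identical dissolved oxygen, some substrates, including OmpA, can stay substantially oxidized without DsbA, so accurate peptide ratios would still understate their dependence. This could reflect direct oxidation by air or a substitute pathway requiring aerobic metabolism.

Beside the reactors, grow each strain in brim-full 15 mL screw-cap tubes. Quench everything directly in ice-cold trichloroacetic acid, 10% (w/v) final, label identically, and compare strains within each condition. Since your strain might respond differently, start with a gel shift on duplicates. If tubes increase the contrast and leave the wild type oxidized, book time for both sets.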